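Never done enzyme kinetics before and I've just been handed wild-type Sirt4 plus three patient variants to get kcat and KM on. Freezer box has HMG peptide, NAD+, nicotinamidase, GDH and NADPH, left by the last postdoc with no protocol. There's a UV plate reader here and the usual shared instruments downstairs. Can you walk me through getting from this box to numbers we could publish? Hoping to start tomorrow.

Your box is a coupled assay: nicotinamidase releases ammonia from nicotinamide, and GDH consumes one NADPH per ammonia. Book the HPLC or LC-MS too, because HMG peptide also makes Sirt4 hydrolyse NAD+ without deacylation, so the plate can overstate deacylation twofold or more, even after blank subtraction. You also need alpha-ketoglutarate, and the GDH must be free of ammonium sulfate.

Tomorrow, try wild type alone. Use 150 µL wells containing phosphate buffer at pH 7.5 to 7.8, 1 mM DTT, 3 mM alpha-ketoglutarate, 0.2 mM NADPH, 2 µM nicotinamidase, 1 unit GDH, 2 mM fresh neutralised NAD+ and 200 µM peptide. Let the baseline settle at 37 °C, add 0.5, 1 or 2 µM Sirt4, and read A340 for an hour, as Sirt4 is slow. Include blanks without enzyme and without peptide. Rates should scale with Sirt4 and stay unchanged when you double the coupling enzymes. Calibrate with 0 to 50 µM nicotinamide.

For each protein, quench starting and final aliquots with an equal volume of 0.5% trifluoroacetic acid and quantify both peptide forms against standards. Deacylated peptide formed divided by blank-corrected nicotinamide released is its coupling fraction.

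Next, run eight peptide concentrations, roughly 2 to 250 µM, at saturating NAD+, then 0.025 to 3 mM NAD+ at saturating peptide, adjusting to bracket each KM. Subtract the no-peptide rates, fit initial rates to the Michaelis-Menten equation by nonlinear regression, divide Vmax by enzyme concentration, and multiply by the coupling fraction for deacylation kcat.

For publication, report three independent runs with errors, ideally from two preps, always with wild type alongside. Downstairs, check purity by gel and variant folding by thermal shift. Switch to direct product measurements if the fraction varies with time or substrate concentration, or if rates at low peptide disappear into the blank.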